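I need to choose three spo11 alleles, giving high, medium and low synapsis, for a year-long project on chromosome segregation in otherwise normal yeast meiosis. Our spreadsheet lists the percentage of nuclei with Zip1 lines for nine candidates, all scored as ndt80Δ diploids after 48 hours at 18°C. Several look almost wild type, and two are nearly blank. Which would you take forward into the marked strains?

Hold off choosing, because the spreadsheet describes what these alleles can do with extra time. Prolonged ndt80 arrest lets some very weak alleles form synaptonemal complex in most nuclei while leaving others almost unchanged. Your "high" and "low" picks could therefore be similarly defective in normal meiosis, and no common correction factor will separate them.

1. Return to isogenic, homozygous NDT80 diploids. Sporulate them at the project's temperature, since many alleles are cold sensitive.
2. Find each strain's peak of Red1 staining and synapsis with a time course, and collect there.
3. Pick at least 100 nuclei by Red1, which identifies prophase, before examining Zip1. If they are rare, search more spreads.
4. Grade Zip1 as absent (zero or one line), partial (two or more) or full (lines throughout).
5. Calculate (partial + full) / Red1-positive nuclei and full / (partial + full).

Choose three alleles that stay well separated at adjacent sampling times. Check them against crossovers in unarrested cells, measured physically or in spo13 dyads. Selecting fully viable tetrads can roughly double the estimate for a severe mutant.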